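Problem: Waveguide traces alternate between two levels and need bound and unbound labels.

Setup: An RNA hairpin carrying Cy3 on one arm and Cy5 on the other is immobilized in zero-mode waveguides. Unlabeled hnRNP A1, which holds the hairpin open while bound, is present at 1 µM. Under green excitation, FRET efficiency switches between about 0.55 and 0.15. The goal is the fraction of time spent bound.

Solution: Use an ordinary efficiency cutoff. Efficiency misleads in waveguides when acceptor-labeled protein sticks to the surface, adding acceptor light without dimming the donor. This protein carries no dye, so any that sticks adds no signal.

Correct for background and bleed-through, and discard frames in which either dye has blinked or bleached. Calculate E = A/(A + D) from the acceptor and donor intensities, and cut midway between the states, at 0.35. Because binding opens the hairpin, frames below the cutoff are bound. Divide their number by the total retained.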